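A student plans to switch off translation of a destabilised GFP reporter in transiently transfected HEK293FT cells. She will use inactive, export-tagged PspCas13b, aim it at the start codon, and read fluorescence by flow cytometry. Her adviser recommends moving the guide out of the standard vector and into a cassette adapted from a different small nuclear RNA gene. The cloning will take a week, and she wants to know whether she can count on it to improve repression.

Yes. For PspCas13b acting on a reporter in a transiently transfected human cell line, the recommended cassette, a modified U1 gene, blocks translation better than the standard U6 vector. Her experiment falls squarely within those conditions. The depth of repression still depends on the target.

Without the change, she should expect weaker repression and, on some targets, none. Testing the spacer with active Cas13b offers no protection against this, because a U6 guide can support cleavage and yet fail to block translation. A sound target site is then easily discarded.

The explanation is less settled than the benefit. With CasRx, U6 guides remain mostly nuclear even when the protein is cytosolic, whereas U1 makes capped guides that reach the cytosol. Retention probably limits Cas13b as well, though a larger supply of intact guide could also account for U1's advantage.

The cassette is constructed in four steps.

1. Take approximately 400 bp of the human U1 promoter.
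2. Set the first transcribed nucleotide to adenosine.
3. Exchange the snRNA body for a 30-nucleotide spacer covering the start codon, followed by the PspCas13b direct repeat. Remove stem-loop 4 and the Sm site with the rest of the body. The Sm site normally sends the RNA back into the nucleus.
4. Preserve the native downstream region, including the 3′ box.

The protein needs no alteration. Guides made this way have more variable ends and are scarce in the absence of Cas13, so a low guide level in cells lacking the protein is no reason to reject a clone.

To measure repression, cotransfect protein, reporter, guide and a red transfection marker in replicate. Among marker-positive cells, divide the GFP signal by that obtained with a non-targeting U1 guide, and subtract the ratio from one. Measure reporter mRNA in parallel to distinguish blocking from transcript loss. The student should spend the week and build the U1 construct.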